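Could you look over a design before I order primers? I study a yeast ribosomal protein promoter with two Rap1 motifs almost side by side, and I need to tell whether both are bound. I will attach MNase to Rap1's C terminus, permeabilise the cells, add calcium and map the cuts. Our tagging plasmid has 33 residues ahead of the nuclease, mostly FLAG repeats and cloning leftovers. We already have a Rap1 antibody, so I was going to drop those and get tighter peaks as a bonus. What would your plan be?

Leave those residues in, because they give the nuclease its reach. Rap1's C-terminal domain is predicted to sit above its DNA-binding domains, and a very short tether there can abolish detectable cleavage. Poor reach is the likely explanation, though it is unproven. Try a trimmed version only in parallel with the full one.

1. Tag with the plasmid as it stands.
2. Before making more strains, look for calcium-dependent smearing of genomic DNA at about 2.5 minutes, with a free nuclear MNase strain for comparison.
3. Collect samples between 10 and 60 seconds and pick the best contrast at known sites, probably at 30–40 seconds.
4. Scale end counts at each base by genome size over mapped fragments, then subtract the free MNase track scaled likewise.
5. Build an average profile from strong, lone Rap1 motifs facing the same way. One site can give three peaks, on both flanks and between the half-sites, so counting peaks would mislead you.
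6. Compare your promoter with that profile and mutate each motif in turn.

If the cuts still overlap awkwardly, try tagging the N terminus.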